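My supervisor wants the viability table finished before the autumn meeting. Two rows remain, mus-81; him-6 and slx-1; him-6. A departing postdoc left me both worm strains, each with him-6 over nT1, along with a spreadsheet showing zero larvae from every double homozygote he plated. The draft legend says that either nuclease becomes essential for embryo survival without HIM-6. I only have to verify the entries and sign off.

Two matching zeros look convincing, but both trace back to nT1. A mother's balancer can influence the hatch rate of her daughters' eggs even when those daughters don't inherit it, so recounting would verify little. I'll make mus-81/hT2; him-6 and slx-1/hT2; him-6, then count eggs and larvae from their first-generation, balancer-free daughters. That route should give about 15–20% survival, which would overturn "essential." The direct evidence is limited, so I'll also see whether genotyped doubles keep breeding. The table will list each route with its balancer, and the legend must wait.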